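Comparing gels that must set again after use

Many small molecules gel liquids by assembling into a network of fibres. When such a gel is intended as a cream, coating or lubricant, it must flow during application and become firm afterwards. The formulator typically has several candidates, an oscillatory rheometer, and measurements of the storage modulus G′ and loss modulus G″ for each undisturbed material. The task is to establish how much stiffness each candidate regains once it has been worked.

It is tempting to strain the gel just until G″ exceeds G′ and then measure recovery. Flow, however, does not prove that the network has been destroyed. A gel may flow at 100% strain, tens of times its crossover, and heal almost completely, yet lose most of its stiffness after several hundred percent. The likely reason is that surviving fibres reconnect easily, whereas badly broken ones rebuild poorly. Because spreading a thin film far exceeds 100%, a step-strain test should extend to about 700%.

1. Sweep each gel from 0.01% to 1000% strain at 1 Hz. Select a probe strain in the linear range common to all, usually 0.01–0.1%.

2. Load new material and establish a stable modulus, G′₀. Alternate 3 minutes of high strain with 30 minutes at the probe strain, raising the high strain from 100% to 700% in increments of 100%. Include smaller strains if the first step already heals poorly.

3. Express each recovery as 100 × recovered G′ / G′₀. Using the preceding cycle as the reference conceals cumulative loss.

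4. Separate amplitude from shear history by testing unused samples at 100%, at 700%, and at the strain that roughly halved recovery. Apply three or four cycles of 10 minutes of breaking and 50 minutes of recovery. Hold timings and probe strain constant, and prolong recovery throughout if G′ has not levelled off.

5. Examine the edge for fracture or ejection. Verify low recoveries with roughened plates or a different gap to check for slip.

6. Compare candidates under identical conditions, quoting mild and severe recovery with their strains and durations. Favour the severe result for spreadable products. A high crossover strain is no guarantee of healing.

Support for this procedure is limited, and 700% is a working upper limit, so locate the decline for each material. Polymer and colloidal gels may respond differently, and gels that are only gently deformed may need only the mild test.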